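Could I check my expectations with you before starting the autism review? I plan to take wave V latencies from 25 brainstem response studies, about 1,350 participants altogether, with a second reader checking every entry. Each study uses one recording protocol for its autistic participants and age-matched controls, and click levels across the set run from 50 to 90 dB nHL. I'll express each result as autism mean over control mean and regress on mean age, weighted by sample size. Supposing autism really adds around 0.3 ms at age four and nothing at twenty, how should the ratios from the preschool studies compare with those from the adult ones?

Picture a four-year-old's auditory pathway as the clicks arrive. At 90 dB nHL, the cochlea is driven hard, nerve fibres fire promptly together, and wave V appears at roughly 5.6 ms. At 50 dB, the synapses take longer to reach threshold and the response comes from slightly further along the cochlea, so it appears at roughly 6.5 ms. That shift exceeds your autism effect, which could matter if preschool and adult studies tended to use different levels.

However, the control child's pathway hears the same click and shifts with it. An extra 0.3 ms gives 5.9/5.6, or 1.054, with loud clicks, and 6.8/6.5, or 1.046, with soft ones. An adult with no extra delay gives 1.00 at either level. Intensity therefore moves the ratio by less than 0.01, against an age contrast of about 0.05. To do more, it would have to affect the two groups differently, and nothing you describe suggests that.

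The child also waits while electrodes are attached, perhaps falls asleep, and then hears clicks for several minutes. Wave V latency is little affected by sleep or ordinary sedation, and adaptation to the click train is set by a rate that both groups share. Cooling slows conduction by roughly 0.2 ms per degree, but the autistic children would need to be about 1.5 °C colder than their controls to produce the whole gap. That is implausible in routine recording, so the pathway should still be showing its usual timing when measured.

You should expect preschool ratios of about 1.05 and adult ratios of about 1.00. Under your supposition, the regression will slope downwards by roughly 0.003 per year between ages four and twenty. The range of click levels will add a little scatter, and your plan is sound as it stands.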